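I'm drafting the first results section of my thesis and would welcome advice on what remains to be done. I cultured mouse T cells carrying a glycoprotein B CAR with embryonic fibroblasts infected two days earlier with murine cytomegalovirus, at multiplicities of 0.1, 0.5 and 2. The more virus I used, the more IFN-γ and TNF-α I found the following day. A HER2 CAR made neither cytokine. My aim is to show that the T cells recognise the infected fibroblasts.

Your next plate should contain no fibroblasts. Virions bearing glycoprotein B can activate such CARs on their own, so increasing virus release could produce your whole trend. Combine 50,000 T cells with purified virions at zero and 0.5 to 8 infectious units per cell, and measure both cytokines after 24 hours. Secretion by your CAR, but not by HER2 CAR or non-transduced cells, demonstrates virion recognition and leaves the source of your coculture signal open. Then make the case for fibroblast recognition independently, by showing glycoprotein B on intact infected cells and CAR-specific lysis of them.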